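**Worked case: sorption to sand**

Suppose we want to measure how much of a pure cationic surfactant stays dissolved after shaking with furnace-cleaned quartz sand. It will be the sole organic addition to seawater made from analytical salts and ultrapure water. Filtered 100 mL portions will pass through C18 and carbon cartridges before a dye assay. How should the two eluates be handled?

Merging fractions can deliver an interfering substance along with the target, so that extra material yields a weaker response. Adding more DNA extract can likewise spoil a Nanopore sequencing library, reportedly because its buffer inhibits the preparation.

With natural seawater, C18 collects anionics that mask the cationics from the carbon, while cationics inflate nonionic readings. Each extract then needs its own three assays, with the results added afterwards.

Masking requires an anionic surfactant, though, and neither this water nor this sand supplies one. Nor are there nonionics to overestimate. The eluates can therefore be pooled. Elute each cartridge with 8 mL of acetonitrile, combine, dry under nitrogen and redissolve in a measured 4 mL of water. Run the cationic assay against standards carried through the same extraction.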